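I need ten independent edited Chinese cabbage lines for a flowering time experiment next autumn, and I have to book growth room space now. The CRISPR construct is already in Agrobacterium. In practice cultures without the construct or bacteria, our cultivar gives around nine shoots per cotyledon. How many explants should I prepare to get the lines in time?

Scaling up from practice counts is customary, but it overlooks the loss of roughly half the shoots to infection. Protect regeneration first. Put 50 µM tenoxicam in the germination medium only, since adding it with or after the bacteria offers no apparent advantage. Using infected explants, test upward from your usual NAA with cytokinin fixed.

The possible gain, about 40%, is tentative and refers to total shoots. Run a pilot with a solvent control, then divide ten by the independent edited lines recovered per explant and add a margin before booking.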